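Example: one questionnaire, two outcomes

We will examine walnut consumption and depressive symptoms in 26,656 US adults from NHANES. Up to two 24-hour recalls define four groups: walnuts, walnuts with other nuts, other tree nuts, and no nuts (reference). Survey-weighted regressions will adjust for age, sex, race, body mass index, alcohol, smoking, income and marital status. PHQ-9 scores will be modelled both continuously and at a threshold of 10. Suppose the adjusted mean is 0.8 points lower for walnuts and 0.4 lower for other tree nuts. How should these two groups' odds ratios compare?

The PHQ-9 adds nine items, each scored from 0 to 3, to give a total from 0 to 27. In the general population, scores pile up near zero with a long right tail. The mean is roughly 3, the standard deviation roughly 4, and around 8% of adults reach 10. The linear model describes the mean of this distribution, and the logistic model describes its upper tail. Because many people already score near zero and cannot go much lower, an appreciably lower mean usually comes with a thinner tail.

The differences here are about 0.2 and 0.1 standard deviations. A rough conversion, multiplying by 1.8 to obtain log odds, gives odds ratios of 0.70 and 0.84. With such skewed scores, the actual values could be somewhat lower, and the means cannot fix them exactly. Reversing their order, though, would require quite differently shaped distributions in the two groups, which we have no reason to expect.

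One might wonder about the reference group, since people who eat no nuts may differ from nut eaters in exercise, general diet or health. That could contribute to both associations, which is why they are not estimates of what eating nuts would do. But could it change the comparison asked for? Both odds ratios use the same reference, so its odds cancel when one is divided by the other. Any unmeasured differences are also already present in the supposed means, and they carry into the threshold model, which uses the same people, answers and covariates. They give no reason for the two outcomes to disagree.

Both odds ratios should therefore be below 1, with the walnut group's the lower, at roughly 0.7 against 0.8 to 0.85 for other tree nuts. On the log-odds scale, the walnut association should be about twice as large.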